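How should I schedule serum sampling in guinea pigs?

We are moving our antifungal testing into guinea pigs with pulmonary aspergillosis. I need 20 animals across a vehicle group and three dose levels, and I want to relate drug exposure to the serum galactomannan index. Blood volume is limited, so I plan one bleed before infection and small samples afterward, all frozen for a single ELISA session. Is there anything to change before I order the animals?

Yes. Assay the pre-infection serum while you can still replace animals. Some uninfected rabbits have persistently high galactomannan, and such an animal looks like a treatment failure even when the drug works. Subtracting its baseline is unreliable because background can mask change, especially near saturation, while dropping it later depletes a small group. The evidence in rabbits is thin and may not carry over to guinea pigs, so test a first batch before buying many spares.

1. Expect to screen N/(1 − p) animals, where N is the number needed and p is the fraction failing. If a fifth failed, you would need 25 on average, plus a margin.
2. Assay during acclimatization, before any surgery. Prespecify a cutoff, starting from 0.5 and checking it against your uninfected animals. Confirm positives on fresh serum and replace persistent ones.
3. Repeat within a day before inoculation, and read the results before randomizing. If positives appear, test feed, bedding, fluids, and antibiotics.
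4. Sample before the first dose, every one to two days as blood limits allow, and at euthanasia. These tubes can wait for your blinded ELISA session. Never exclude an animal for turning positive after inoculation.
5. If a baseline-positive animal gets dosed, exclude its galactomannan data blind to treatment, keep its drug concentrations, and report exclusions by group.

Use a linked pharmacokinetic-pharmacodynamic model to estimate each animal's exposure, final index, and area under the index curve. Fit both responses to E = E0 − Emax × X^H/(X50^H + X^H), where E0 is the untreated response, Emax the maximal reduction, X exposure, X50 the half-maximal exposure, and H the slope. Choose the exposure measure by dose fractionation, and benchmark against a licensed drug at human exposures.

Finally, confirm that controls start low and rise, check flat, high profiles against baseline and lung findings, and refit with excluded animals restored to show their influence.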